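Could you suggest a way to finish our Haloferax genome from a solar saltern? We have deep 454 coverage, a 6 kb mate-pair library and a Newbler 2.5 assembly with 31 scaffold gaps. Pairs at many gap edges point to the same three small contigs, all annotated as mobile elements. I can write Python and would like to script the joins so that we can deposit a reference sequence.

Most scripts would either concatenate the contigs or require overlaps reaching both contig ends. The first duplicates any overlap Newbler left. The second misses real joins, because a collapsed element's contig can run on into the neighbouring DNA of one copy and then disagree at all the others.

Build your script around local alignments instead. Query all contigs, on both strands, with the last 1,000 bases facing each gap. Begin with BLASTN hits above 95% identity and below an E-value of 1e-10, scoring only the aligned part. Keep those oriented to extend into the gap, and search onward until the sides meet, allowing elements to be reused.

Have the script report unaligned element tips for you to inspect. There is no established length cutoff, but finding a tip beside another gap is reassuring. Most importantly, remove the disagreeing tip before making a consensus, use the unique flank's bases there, and write each overlap once.

Finally, compare fill lengths with mate-pair estimates, remap the pairs, and revisit joins with depth below about five.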